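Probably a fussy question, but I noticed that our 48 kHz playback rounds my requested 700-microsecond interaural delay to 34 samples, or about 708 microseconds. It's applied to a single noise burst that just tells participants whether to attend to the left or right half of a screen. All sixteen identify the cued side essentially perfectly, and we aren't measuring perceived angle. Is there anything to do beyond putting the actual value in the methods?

No, reporting the actual value is all you need to do. The extra 8 microseconds is well below what listeners can discriminate at such a large interaural delay, and your participants' performance shows that the cue does its job.

You could write, "The cue was lateralized using an interaural time difference of 708 microseconds (34 samples at 48 kHz)," and give the side identification accuracy alongside it.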